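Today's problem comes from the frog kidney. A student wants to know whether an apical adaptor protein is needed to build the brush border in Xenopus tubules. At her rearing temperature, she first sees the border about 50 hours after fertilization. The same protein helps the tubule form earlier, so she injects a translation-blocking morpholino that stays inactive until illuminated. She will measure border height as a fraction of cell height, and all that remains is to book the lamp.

A cell's shape reflects the protein it still contains, whether or not it is making more. After illumination, the morpholino has to come free and find its message, and then the old protein has to decay. This can consume almost a day. If she books hour 47, she may measure perfectly normal borders built with leftover adaptor.

So write this down: illumination time equals event onset minus lead time. With a starting lead of 22 hours, she should book hour 28. You may object that the tubule is still forming then. It is, but the same leftover protein will probably carry it along for some time.

She should try hours 22, 28, 34 and 40, and adopt the latest that clearly alters the border while leaving tubules intact and cells differentiated. Injected siblings kept in the dark will reveal any leak.

Remember that we have borrowed this lead from a few zebrafish genes, and a short-lived frog protein could need far less. An antibody stain at hour 50 will tell her whether the adaptor has actually gone.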